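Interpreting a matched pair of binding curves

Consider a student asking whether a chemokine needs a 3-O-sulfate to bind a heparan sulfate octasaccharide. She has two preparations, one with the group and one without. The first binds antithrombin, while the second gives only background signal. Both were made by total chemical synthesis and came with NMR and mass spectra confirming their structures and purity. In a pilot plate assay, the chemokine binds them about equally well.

Loss of antithrombin binding can mislead when it is used to infer the composition of chains made by cells. After an HS3ST1 knockout, for example, much 3-O-sulfate may persist in motifs that antithrombin does not recognize, even when transcripts for related enzymes cannot be found. Unchanged ligand binding then leaves the requirement unresolved.

Here, each preparation is a single synthetic compound of verified structure. The second contains no 3-O-sulfate for antithrombin to overlook, so the ordinary comparison is valid and no further compositional analysis is needed.

The student should immobilize equal amounts of the two compounds, titrate the chemokine across both, and subtract the signal from wells without sugar. If the curves show simple saturation, she fits signal = Bmax × C / (Kd + C), where C is the chemokine concentration and Bmax is the plateau. She then compares apparent Kd values across independent runs. If they agree within reasonably narrow uncertainty, she can conclude that the chemokine does not require 3-O-sulfation to bind this octasaccharide.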